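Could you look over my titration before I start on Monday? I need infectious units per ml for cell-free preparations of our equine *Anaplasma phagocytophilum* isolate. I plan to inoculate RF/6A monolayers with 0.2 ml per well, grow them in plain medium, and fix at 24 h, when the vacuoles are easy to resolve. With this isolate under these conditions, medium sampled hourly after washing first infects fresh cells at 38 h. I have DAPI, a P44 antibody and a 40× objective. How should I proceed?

Your plan is sound, and you can keep the plain medium throughout.

Vacuole counts become misleading when bacteria escape before fixation, because the original vacuoles empty and new ones form nearby. A strain that starts releasing at about 18 h therefore needs chloramphenicol at 16 h to preserve it for a 24 h count. Your medium first becomes infectious at 38 h, however, which is fourteen hours after you fix. You will be counting a single round of infection, and the drug would have no release to prevent.

Run the assay as follows.

1. Have confluent monolayers ready before you prepare the bacteria. Free organisms lose around half their infectivity in an hour in warm medium, so any delay will lower your result.
2. Make two independent twofold dilution series and immediately add 0.2 ml to each well. Record this as time zero.
3. Spin the plate for 3 min at 1,000 × g, then incubate it for an hour.
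4. Rinse twice with warm buffer and replace with antibiotic-free medium. Keep the plate at 37°C in 5% CO₂.
5. At 24 h, fix for 10 min in ice-cold methanol, then stain with DAPI and your P44 antibody.
6. Choose wells with fewer than 50 vacuoles per 40× field. Count vacuoles carrying both signals, and average four fields for each dilution.
7. Multiply that average by the well area divided by the field area, then by the fold dilution. Divide by 0.2 ml to obtain infectious units per ml.

As with any titration, check that the duplicates agree and that each dilution gives about half the count of the one before. These vacuoles do not fuse, so you can take each as one infectious unit and report the titer as calculated.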